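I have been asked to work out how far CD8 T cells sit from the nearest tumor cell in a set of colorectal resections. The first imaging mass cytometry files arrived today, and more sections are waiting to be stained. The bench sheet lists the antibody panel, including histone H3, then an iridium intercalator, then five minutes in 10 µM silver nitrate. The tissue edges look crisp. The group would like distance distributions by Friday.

A quick distance table could include distances to cells that were never there. Silver after iridium can deposit flakes of both metals, even at this dilution, and a flake over cytokeratin could become a "tumor cell." Crisp edges do not exclude that, and dropping silver from the files would leave the iridium contaminated.

My first job is to get silver removed from the remaining staining. After antibodies, those slides need two Tris-buffered saline washes, ten minutes of intercalator, another five-minute buffer wash, a dip in doubly distilled water and overnight drying at room temperature.

For outlines, I will rescale pan-cytokeratin, CD44 and fibronectin so their 0.5th and 99.5th percentiles become zero and one, clip, and average those that stain well. That composite and the nuclear channel will drive segmentation.

I cannot predict how badly today's files are affected. I will overlay silver, iridium and H3 and check per-cell Pearson correlations. If I find silver-iridium spots without H3, I will request silver-free recuts before reporting distances.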